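Dear student,

A quick count of root branches might persuade you that the herbicide fluridone leaves branching alone. Yet seedlings transferred onto it branch more along the old root, probably through a brief surge of the hormone auxin, and less along new growth. Added up, the two can cancel.

Bacteria can fool us similarly. When their light-scattering spectra are used to test an antibiotic, susceptible cells may change in contrary directions while their neighbours don't change at all, so the mean looks resistant. In neither case would more replicates restore what the summing removed.

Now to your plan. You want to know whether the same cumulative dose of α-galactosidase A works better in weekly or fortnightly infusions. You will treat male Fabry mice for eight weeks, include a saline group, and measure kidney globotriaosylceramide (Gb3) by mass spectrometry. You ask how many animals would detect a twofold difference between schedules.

First ask, twofold in what? Your equivalents of the root zones and bacterial subpopulations are three lipid classes. Enzyme lowers non-hydroxylated Gb3, whereas the mono- and di-hydroxylated classes hardly budge, so you face dilution rather than cancellation. With half the starting lipid fixed, leaving 10% versus 20% of the rest yields totals of 55% and 60%. A study sized for a twofold gap in totals would probably miss that.

Run a pilot measuring all three classes, and calculate group size from the between-mouse variance of the logged non-hydroxylated sum. The arithmetic favours this endpoint, though a saving in animals hasn't been demonstrated. Name it in advance as your primary comparison, and report the two hydroxylated classes separately against saline, checking that they stay put under both schedules.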